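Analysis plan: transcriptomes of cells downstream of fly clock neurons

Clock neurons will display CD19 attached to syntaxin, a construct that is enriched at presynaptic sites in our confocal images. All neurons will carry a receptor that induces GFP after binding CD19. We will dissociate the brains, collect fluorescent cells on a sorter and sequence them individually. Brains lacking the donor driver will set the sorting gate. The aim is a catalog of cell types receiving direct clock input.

Ligand selection will precede sorting, because dissociation destroys the anatomy that exposes false partners. Syntaxin and neurexin fusions can activate synthetic Notch in unconnected neurons despite presynaptic enrichment, probably at nonsynaptic contacts. Such cells would pass our gate and be sequenced as targets.

We will test the syntaxin construct alongside neuronal synaptobrevin and syndecan fusions in intact antennal lobes. Ligand will be confined to one sensory class, and a neuroligin-tailed receptor with a membrane reporter to projection neurons across many glomeruli. The primary endpoint is the number of labeled uniglomerular neurons with dendrites outside the donor glomerulus. A count above driverless background excludes the ligand. Multiglomerular neurons will be tallied separately, and any dose change will require retesting.

Passing ligands will then be imaged in the clock circuit, where syndecan may reveal fewer targets and label the donors themselves. Because validation is narrow and findings differ among laboratories, we will also inspect known non-partners there before sorting. Missing types will prompt receptor staining. Catalog entries will be called candidates pending electron microscopy or paired recordings.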